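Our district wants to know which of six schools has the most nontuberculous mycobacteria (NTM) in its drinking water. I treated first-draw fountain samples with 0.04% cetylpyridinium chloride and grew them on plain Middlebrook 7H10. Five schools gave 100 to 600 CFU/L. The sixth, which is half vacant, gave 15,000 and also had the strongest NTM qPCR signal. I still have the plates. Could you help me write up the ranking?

Hold the ranking until you know what grew. Stagnant water can contain so many other bacteria that those surviving treatment dominate the plate. If only 2% of the sixth school's colonies were NTM, its count would be 300 CFU/L. Stagnation can raise NTM DNA and competitors together, so qPCR cannot vouch for the colonies.

Randomly pick at least 10% of each sample's colonies, and more where NTM prove scarce. Identify them by MALDI-TOF with bead beating, a mycobacterial library and a positive control, checking unknowns by acid-fast staining or sequencing. Multiply each count by that sample's own ratio of NTM isolates to isolates analyzed. Then rank again, reporting both counts and the number analyzed.

Also collect new first-draw and flushed pairs, measuring disinfectant residual and heterotrophic plate counts. Thousands of CFU/mL are your best warning of poor selectivity, although no cutoff is validated.

Should the sixth school's count collapse while its qPCR stays high, report both and mark the culture as compromised, because overgrowth can hide NTM.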